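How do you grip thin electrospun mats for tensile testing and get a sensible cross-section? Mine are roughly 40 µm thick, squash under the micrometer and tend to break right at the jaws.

Mount them in paper window frames and calculate the cross-section from mass.

1. Cut 5 to 10 mm wide strips with a fresh blade, keeping fiber direction consistent.
2. Weigh each on a microbalance, or weigh a larger piece and scale. Solid cross-section is mass divided by (polymer density × full strip length). Report this basis, since it excludes pores. For bulk area, measure thickness optically.
3. Glue across a 20 mm window with thick epoxy, which wicks less than superglue, or use double-sided tape. Cover the ends with paper tabs.
4. Clamp the tabs lightly in rubber-faced grips, snip the frame's sides, and pull at about 2 to 5 mm/min on a 5 or 10 N cell.

Exclude jaw breaks. If they persist, check alignment and switch to dogbones.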